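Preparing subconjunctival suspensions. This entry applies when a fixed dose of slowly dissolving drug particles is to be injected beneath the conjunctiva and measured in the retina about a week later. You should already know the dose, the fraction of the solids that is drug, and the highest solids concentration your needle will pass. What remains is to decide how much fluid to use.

Most people first try a large bleb to cover more sclera, yet a small one can deliver several times more drug.

1. Calculate dose/(drug fraction × maximum solids concentration), because this sets your minimum volume.

2. Inject posteriorly, as near that volume as is reproducible, since spreading may increase loss to conjunctival blood vessels and lymphatics.

3. Assay the needle output, because settling and dead space distort tiny doses.

4. Confirm the benefit against a larger volume, changing only the saline, because the evidence is still thin.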